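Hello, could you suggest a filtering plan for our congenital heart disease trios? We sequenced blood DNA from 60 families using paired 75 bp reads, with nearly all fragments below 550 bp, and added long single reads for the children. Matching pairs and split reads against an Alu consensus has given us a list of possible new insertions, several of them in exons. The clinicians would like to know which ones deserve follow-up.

Start by removing all candidates within 200 bp of RepeatMasker's 7SLRNA entries. Reads from 7SL resemble its descendant Alu and can fake gene disruptions, and masking only Alus misses them.

Then remove pair-only candidates within 550 bp of reference Alus, because fragments of unusual length produce false calls far beyond a small pad. Keep candidates there that have long, uniquely anchored split reads, which are unaffected by fragment size.

Both distances are provisional, so check that call density flattens outside them. Confirm the remaining exonic calls by PCR before telling the clinicians.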